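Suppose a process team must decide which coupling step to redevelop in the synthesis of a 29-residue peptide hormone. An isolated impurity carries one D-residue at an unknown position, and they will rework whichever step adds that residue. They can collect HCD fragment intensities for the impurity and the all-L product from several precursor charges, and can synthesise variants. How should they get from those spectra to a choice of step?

Inversion changes no fragment mass, so the evidence must lie in intensities. For each fragment, calculate Δ = its share of matched signal in the impurity − its share in the all-L product. Complete coverage makes Δ measurable without making it nonzero. In liraglutide, 4+ gives gains in doubly charged y ions near central sites, while 3+ fragments fully and reveals none. For this hormone, therefore, find a charge and energy giving reproducible Δ near a known central epimer's site, or change methods. Flat Δ clears no step. Rework a coupling only after synthetic epimers confirm the position.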